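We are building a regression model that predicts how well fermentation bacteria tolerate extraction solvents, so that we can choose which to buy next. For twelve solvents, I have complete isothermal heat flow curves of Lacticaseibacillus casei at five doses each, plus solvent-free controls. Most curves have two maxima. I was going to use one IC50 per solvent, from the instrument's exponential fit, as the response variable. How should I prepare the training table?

Rebuild the response variable before training anything. The exponential fit blends maximal rate with nutrient saturation and ignores later metabolism. A solvent that shifts the two in opposite directions, or acts late, would be labeled gentle, and your model would learn that error.

1. Integrate each curve and graph heat flow P against cumulative heat H.
2. Mark off consecutive phases on that axis, excluding changeovers and late tails.
3. Estimate maximal rate r0, half-saturation constant Hf and exhaustion heat H0 for each phase from P = r0·H·(H0 − H)/(H0 − H + Hf).
4. Give every solvent, dose and phase a row holding x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control.

Model both responses. Each equals 0.5 without an effect, and falling x at steady y reveals lost apparent affinity offset by a higher maximal rate. If you need an IC50, interpolate the dose where y reaches 0.25, label it by phase and quantity, and never pool different phases.

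Flag rows whose peak lies near H0/2, where the parameters become inseparable. This scoring has had little testing, so repeat a few solvents to see whether their order holds.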